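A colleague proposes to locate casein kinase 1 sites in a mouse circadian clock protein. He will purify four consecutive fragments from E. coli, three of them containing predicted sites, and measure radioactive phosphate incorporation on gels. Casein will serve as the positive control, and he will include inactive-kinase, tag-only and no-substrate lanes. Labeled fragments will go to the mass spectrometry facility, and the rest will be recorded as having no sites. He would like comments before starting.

The controls are sound, but the rule for negative fragments should change. Labeled casein proves that the enzyme is active. It cannot prove that a blank fragment lacks sites. With Aurora B and a kinesin, a bacterial fragment goes unlabeled even though a smaller part of it is readily phosphorylated. Only one fragment pair supports this, and whether casein kinase 1 behaves that way is something he should check.

For each blank fragment with predicted sites, he should clone a smaller piece around those sites, even if another region gives an intense band. Parent and piece should then be assayed together, equally loaded, with all his planned controls.

Labeling of both means keeping the region and doubting the first run. Labeling of neither, with casein positive, warrants lower priority but no exclusion. Labeling of the smaller piece alone means sending it for mass spectrometry and treating the residue as a candidate until there is evidence in native clock protein.

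He should proceed with this comparison added, and record remaining negatives as "no labeling detected."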